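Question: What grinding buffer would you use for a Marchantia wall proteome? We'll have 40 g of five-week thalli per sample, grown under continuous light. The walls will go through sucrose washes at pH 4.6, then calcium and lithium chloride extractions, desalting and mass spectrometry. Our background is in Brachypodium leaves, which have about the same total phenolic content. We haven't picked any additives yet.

Best answer: Be careful about treating two tissues as equivalent because a bulk assay matches. A total says how much material could react. The damage depends on where that material sits, which enzymes reach it when cells burst, and whether your protection works in that buffer. Once oxidized, phenolics can bond to proteins and obstruct both extraction and identification.

Your two plants do behave differently. Brachypodium extracts cleanly, whereas mature Marchantia goes dark brown or almost black at this pH, even with DTT. It probably retains phenolics in its walls along with plenty of oxidizing enzymes, and the acid probably weakens DTT too. Borrow a grass recipe and you risk spending each harvest on an unusable extract, since a gel filtration column won't take the color out.

Include TCEP, a reductant that stays active in acid, from the start. Make 5 mM sodium acetate with 0.4 M sucrose and the phenolic adsorbent PVPP, beginning at 1%. Just before grinding, add 10 mM TCEP, 20 mM DTT and protease inhibitors. TCEP hydrochloride overwhelms such a weak buffer, so bring the pH back to 4.6. Only then add the thalli and blend for 30 seconds at 4°C.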